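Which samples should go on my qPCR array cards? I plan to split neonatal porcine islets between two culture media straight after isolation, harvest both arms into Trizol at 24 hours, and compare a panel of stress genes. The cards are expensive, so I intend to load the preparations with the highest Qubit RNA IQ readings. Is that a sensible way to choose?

Choose by electrophoresis instead. Your harvest falls on culture day 1, when RNA from these islets is often heavily degraded and varies widely between samples. IQ can still look fine. Limited evidence links that combination to late or unquantifiable amplification, so an apparent effect of medium could just be poorer RNA in one arm.

Get a Bioanalyzer RNA integrity number (RIN) for each preparation before making cDNA. A TapeStation is an alternative to try. Then, on an ordinary plate, assay a reference gene from equal RNA inputs across your quality range. Graph raw Ct against RIN and reject preparations below the point where Ct starts rising. The two arms also need to be similar in integrity.

If nearly everything fails, move the harvest to day 3, accepting that you will be studying a longer exposure. That also reduces the acinar contribution, which is present at 24 hours even in intact RNA.

Spend cards only on pairs with adequate, comparable RIN.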